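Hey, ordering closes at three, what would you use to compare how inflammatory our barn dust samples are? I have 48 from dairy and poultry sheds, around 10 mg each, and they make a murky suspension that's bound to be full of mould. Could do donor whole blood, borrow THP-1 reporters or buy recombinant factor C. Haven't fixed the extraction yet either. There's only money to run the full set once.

I'd use donor whole blood with an IL-1β ELISA. It handles particles and responds to both fungal and bacterial material, whereas factor C only measures endotoxin. Order ELISA plates and reagents, heparin tubes, RPMI, LPS, and pyrogen-free saline and tubes.

1. Suspend about 5 mg of each dust at 5 mg/mL in saline, shake for an hour and bath sonicate for ten minutes. Freeze aliquots and keep the rest dry. Don't filter or spin, as you'd lose active spores and fragments. Handle dust in a biosafety cabinet.
2. Pilot two dairy and two poultry samples at 0.01 to 100 µg/mL, then choose two doses below the plateau.
3. Incubate with fresh blood, diluted to 1:5 in RPMI with penicillin and streptomycin, for 18 hours. Vortex before dosing, and include extraction blanks and an LPS curve. If the pilot grows hyphae, shorten to six hours. Avoid amphotericin, which stimulates cytokines itself.
4. Run every sample against the same three donors, mixing shed types across plates with a pooled dust reference on each. Pooling duplicate cultures gives 288 ELISA wells, so order five plates to cover controls and the pilot.

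Freeze spare supernatant so a failed ELISA doesn't cost you the experiment. If donor access or approval isn't in place, borrow the THP-1 reporters and use the same suspensions.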